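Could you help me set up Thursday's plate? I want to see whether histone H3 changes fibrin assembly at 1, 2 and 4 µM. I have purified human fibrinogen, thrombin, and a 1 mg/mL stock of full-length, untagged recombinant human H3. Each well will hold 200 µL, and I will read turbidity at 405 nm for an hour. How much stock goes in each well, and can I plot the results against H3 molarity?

The usual first move is to convert with the molecular mass of H3, and here that is correct. The conversion misleads when the reagent is an arginine-rich calf thymus fraction, which can consist largely of H4 and H2 variants. Your stock is recombinant H3, so its protein concentration is its H3 concentration, and you need no analysis of histone composition.

Multiply each target in µM by 15.3 to obtain mg/L. Your three doses are 15.3, 30.6 and 61.2 mg/L. For a final volume of 200 µL, add 3.06, 6.12 and 12.24 µL of stock, respectively. Preparing a master mix for each dose will make those volumes easier to pipette.

Balance the storage buffer across all wells, including a control without histone. Keep fibrinogen and thrombin constant, add the thrombin last, and begin reading promptly. Compare lag time, maximum slope and plateau across replicate wells, and plot them against µM H3 as you intended. If you later want to describe a turbidity increase as fiber thickening, confirm that by electron microscopy.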